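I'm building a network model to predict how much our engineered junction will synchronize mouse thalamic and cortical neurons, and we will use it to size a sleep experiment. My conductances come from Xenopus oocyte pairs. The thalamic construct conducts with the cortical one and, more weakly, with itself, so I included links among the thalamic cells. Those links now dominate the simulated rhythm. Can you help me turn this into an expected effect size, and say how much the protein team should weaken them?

Both answers depend on whether those links exist in a mammal. An engineered connexin can self-couple in oocytes without detectably doing so in mammalian cells or animals. Your model could be sizing the experiment around an absent connection. The evidence for such a mismatch is thin, so measure the term before either deleting it or requesting a new protein.

1. Sweep the self-conductance in your model to find the smallest value that changes your conclusions. That is your tolerance. Keep the oocyte data for gating and rectification.

2. Ask the team to co-culture HEK293FT cells separately transfected with green and far-red fusions. They should test both constructs against themselves, each other, Cx36 and Cx43, with about six replicates, and verify that both reach the membrane.

3. Quantify label exchange by flow cytometry as 100 × dual-labelled cells / transfected cells, after doublet exclusion. Read it against in-house incompatible pairs, which should fall near 1–3%. Docking usually gives about 12–25%.

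4. Obtain currents by dual patch clamp in Cx43/Cx45 knockout cells, where native coupling cannot mask them. Start at about ten pairs per condition, holding at −45 mV and stepping one cell from −160 to +70 mV. At the largest voltage difference, compare with untransfected knockouts using rank-sum tests with multiple-comparison correction.

5. Let those results decide. If the partners couple and both self-pairings are at background, with upper bounds below your tolerance, keep the proteins. Simulate from zero to those bounds and size the experiment on the most conservative effect, treating cultured-cell conductances as approximate for neurons. If the bounds are too wide, record more. If unwanted coupling persists, request the redesign.

6. Budget for untreated mice, the intended pair, and each construct on both sides. Only the intended pair should shift physiology or sleep.

Because your rhythm is sensitive to weak links, also record directly between expressing thalamic neighbours. List coassembly with native Cx36 as an unresolved possibility, since docking assays cannot rule it out.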